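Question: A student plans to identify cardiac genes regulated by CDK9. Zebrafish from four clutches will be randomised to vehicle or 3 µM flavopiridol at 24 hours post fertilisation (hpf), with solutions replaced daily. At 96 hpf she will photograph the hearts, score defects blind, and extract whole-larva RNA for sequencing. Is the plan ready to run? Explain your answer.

Model answer: The design relies on a treatment acting at the end as it did at the start. Repeated challenges tend to lose force, probably through adaptation, and some signs of treatment can persist while others vanish. For example, successive mood-inducing clips keep changing how volunteers say they feel, while, for unknown reasons, changing their decisions less and less.

Heart defects could offer the same false comfort as those mood reports, since they can outlast the inhibition. The student might then list compensating genes as ones that CDK9 normally represses, and miss others that have returned to baseline.

The plan therefore needs revision, because replacing flavopiridol daily does not ensure that CDK9 remains blocked. Phosphorylation of its target, polymerase II Ser2, can normalise by 96 hpf, while Cdk9 protein increases and gata4 moves from below control to above it. In human cancer cells, a transcript can rebound under other CDK inhibitors even with phosphorylation still low.

She should measure both RNA and phospho-Ser2 in the first few hours, at intervals and at harvest, each against same-age siblings. She should assign direction from the earliest clearly inhibited samples, then check it with a genetic knockdown whose protein loss she has measured.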